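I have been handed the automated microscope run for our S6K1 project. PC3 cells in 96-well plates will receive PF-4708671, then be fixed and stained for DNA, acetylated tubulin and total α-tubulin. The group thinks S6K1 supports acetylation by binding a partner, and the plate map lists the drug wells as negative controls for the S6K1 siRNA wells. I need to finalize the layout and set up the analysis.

Those wells are only negative controls if the inhibited protein is otherwise unchanged, and it isn't. This compound pushes Thr389 phosphorylation up while blocking catalysis, unlike stress, which brings both down. If acetylation needs dephosphorylated S6K1 in the cytoplasm, my drug wells should dim along with the siRNA wells. Normalizing to them could hide the knockdown effect.

I will use DMSO and non-targeting siRNA as the respective baselines. I need a three-hour titration, staggered exposures at 10 µM, and some starved wells. For each cell I will divide background-corrected acetylated signal by total tubulin, average by well, and divide by the matched baseline. I expect lower values with more drug and longer exposure.

Sister wells can supply blots for phospho-S6, phospho-Thr389 and their totals. Phospho-S6 will be my test of inhibition.

Relocation is still an inference from thin evidence, so I will also measure nuclear-to-cytoplasmic S6K1, validating the antibody against knockdown. Adding drug to depleted cells will help expose off-target effects. Dimming alone won't tell me that catalysis is required.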